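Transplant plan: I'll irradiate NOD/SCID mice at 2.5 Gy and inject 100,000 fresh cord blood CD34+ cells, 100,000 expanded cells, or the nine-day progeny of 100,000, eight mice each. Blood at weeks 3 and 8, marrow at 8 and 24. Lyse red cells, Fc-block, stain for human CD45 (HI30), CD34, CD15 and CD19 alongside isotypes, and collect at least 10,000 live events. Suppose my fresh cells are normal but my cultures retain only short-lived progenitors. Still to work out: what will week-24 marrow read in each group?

Only the fresh group should still have a clear graft. Human cells at 24 weeks depend on long-term repopulating cells, and short-lived progenitors will be exhausted by then, whatever they contributed at weeks 3 and 8.

Could antibody binding to mouse marrow make an empty mouse look engrafted? It would have to produce a distinct human CD45-positive population. HI30 doesn't recognize mouse CD45, Fc blocking and live gating remove the main sources of nonspecific staining, and the isotypes will show roughly what remains. Acute radiation damage will be months past, and all groups share it. A few stray events in 10,000 amount to hundredths of a percent, far too little to resemble a real graft.

The prediction stands. Most fresh-cell recipients should show human CD45+ cells, roughly a few percent to tens of percent with wide scatter, mostly CD19+ with some CD15+ and CD34+ cells. Both expanded groups should read at or near background, below roughly 0.1%. Giving the entire nine-day progeny may boost early engraftment, but it won't rescue week 24.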